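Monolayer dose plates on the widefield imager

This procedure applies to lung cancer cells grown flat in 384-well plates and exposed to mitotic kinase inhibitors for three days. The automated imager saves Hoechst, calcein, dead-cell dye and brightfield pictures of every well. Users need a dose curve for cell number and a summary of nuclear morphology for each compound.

1. Make calcein bodies the primary objects, without nuclear seeds, and add dead-dye-positive cells. Treated cells can lack both Hoechst and dead-dye signal, so nucleus-first software loses them.
2. Score each body's nucleus as intact, fragmented or undetectable, so fragments never become extra cells.
3. Report total cells and the fragmented and undetectable fractions beside morphology, which describes visible nuclei only.
4. Check against blinded body counts, because this effect is poorly characterized across drugs. Confirm apparent absence with another DNA dye after fixation, since unstained DNA may remain.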